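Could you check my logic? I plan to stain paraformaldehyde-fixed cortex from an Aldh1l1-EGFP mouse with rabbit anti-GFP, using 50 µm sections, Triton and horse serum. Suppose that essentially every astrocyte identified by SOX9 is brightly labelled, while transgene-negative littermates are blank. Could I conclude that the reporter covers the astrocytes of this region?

You are counting cells by antibody binding after crosslinking, so it is sensible to ask whether any binding sites are hidden. When they are, cells with modest signal drop below threshold and the count comes out low. That is probably why astrocytes in some fixed reporter brains look weak beside neurons until the sections are heated.

For this to distort your count, though, there must be astrocytes that you have scored as negative. In the result you describe, expression is strong enough that essentially all are already bright. Uncovering more sites could not appreciably raise that fraction, and masking cannot create positive cells.

So yes, you could conclude that. Keep your routine stain without retrieval, set the threshold from the littermates, and report double-positive cells as a fraction of all SOX9-positive cells.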